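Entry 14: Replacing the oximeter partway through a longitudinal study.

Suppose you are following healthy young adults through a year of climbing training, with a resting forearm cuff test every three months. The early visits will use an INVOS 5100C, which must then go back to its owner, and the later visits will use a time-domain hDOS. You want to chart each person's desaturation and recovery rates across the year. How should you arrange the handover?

What to expect: On healthy young forearms, hDOS shows a fall about half as fast as the continuous-wave INVOS, or slower, along with a slower recovery. Joining the records would make the swap look like a training effect. Resting values differ by only a few points, so a baseline check will miss this.

Remedy: Keep one device throughout if you can. Otherwise, take these steps.

1. Give each device its own reference values. Expect about 11 points per minute on the INVOS. For hDOS on the brachioradialis, with 2.5 cm separation and about 4 mm of fat, expect a baseline near 70%, an initial fall of 4 points per minute and recovery around 1 point per second.
2. While you have both instruments, occlude a few volunteers' arms for 3 minutes at 50 mmHg above systolic, recording with hDOS. Verify that the finger pulse is lost.
3. Repeat with the INVOS on the same muscle 30 minutes later.
4. Compare first-minute slope, minimum and recovery rate. Carry over only values that agree within the spread between volunteers, and pilot any release threshold afresh.
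5. Before merging anything, plot the difference between devices against their mean over the whole test. A constant offset cannot repair disagreement that varies with saturation. Flag INVOS readings at its limits of 15% and 95%.

Cause: This is unsettled. The continuous-wave algorithm's assumptions about scattering may bias its readings, or skin and fat may dilute the muscle signal in the time-domain fit. Neither device has been established as the more accurate. The overlap session can expose a large mismatch, but cannot explain it.

The action is the same under either explanation. Start a new baseline for every climber at the handover, and calculate changes in rate only between visits made on the same device.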